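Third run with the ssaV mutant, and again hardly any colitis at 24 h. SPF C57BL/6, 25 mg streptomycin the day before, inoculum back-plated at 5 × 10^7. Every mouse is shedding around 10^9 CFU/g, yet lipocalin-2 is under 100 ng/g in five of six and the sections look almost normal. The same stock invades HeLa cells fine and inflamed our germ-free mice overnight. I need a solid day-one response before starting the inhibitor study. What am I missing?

The missing variable is most likely the microbiota that streptomycin leaves behind, so I would try ampicillin. Day-one colitis is driven by SPI-1, but surviving commensals can delay it without lowering Salmonella counts. Ampicillin leaves different flora and tends to give earlier, stronger colitis, possibly through greater SPI-1 expression. Your HeLa, germ-free and shedding results largely clear the stock and dose.

First confirm that your strain is ampicillin-resistant, for example through a bla plasmid, since residual drug could suppress it. Gavage 20 mg ampicillin sodium salt in 50 µL sterile water once, 24 hours before infection.

The benefit varies by colony, so compare four or five of your mice on each antibiotic, given the same inoculum. Add a few infected with the wild-type parent after streptomycin. Read cecal weight, lipocalin-2 and histology at 24 hours, and plate cecal contents to confirm the load there.

If ampicillin gives colitis and lipocalin-2 well above 200 ng/g, use it in every study arm. Otherwise, or without a resistant strain, pilot separately housed B6 mice from another vendor or barrier after about a week of acclimation, and buy the cohort from that room if they respond. If only wild type works, use it unless you need the ssaV background. If everything stays quiet, look at the chow and inoculum preparation, since germ-free mice are forgiving of a poorly induced culture. The standard is a four-hour subculture in LB with 0.3 M NaCl.

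Your fallback is germ-free or low-complexity gnotobiotic mice. I would not just harvest later, because colitis becomes increasingly SPI-2 dependent. Hold the inhibitor until nearly every pilot mouse responds, or nonresponders will look like drug successes.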